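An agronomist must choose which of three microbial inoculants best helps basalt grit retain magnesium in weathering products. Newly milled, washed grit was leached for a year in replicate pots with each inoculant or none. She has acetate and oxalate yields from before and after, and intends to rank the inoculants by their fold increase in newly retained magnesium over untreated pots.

Let fresh grit yield B, which can be large despite washing. Leaching removes an amount L of that extractability, while secondary products add S. The final yield is F = B − L + S.

Hence F − B = S − L, which is negative whenever loss exceeds formation. Ratios of such differences can invert her ranking.

Subtract equally leached controls instead:

F(treated) − F(control) = ΔS − ΔL.

Shared losses cancel, although inoculants may also alter L. She should therefore compare these differences, reporting them as relative effects on acetate-extractable and oxalate-extractable magnesium. Absolute retention remains unknown.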